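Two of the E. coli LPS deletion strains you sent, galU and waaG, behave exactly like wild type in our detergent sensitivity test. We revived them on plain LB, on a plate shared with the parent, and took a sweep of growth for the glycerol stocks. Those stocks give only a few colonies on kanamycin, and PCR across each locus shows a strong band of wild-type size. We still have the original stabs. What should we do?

Go back to the stabs and make new stocks, because your current ones are almost certainly mostly parent. A few kanamycin-resistant colonies and a strong wild-type band are what a mixed culture gives. The parent probably got in from the shared plate, and the sweep carried it into the freezer. Set the detergent results aside, since they say nothing about the mutants yet.

Streak each stab for single colonies on its own fresh LB plate with 25 to 30 µg/ml kanamycin, and put the parent on a separate one to check the selection. Pick three or four colonies per strain and restreak once. LPS mutants can be small or mucoid, so don't just choose the biggest and healthiest.

Check each clone with a flanking primer paired with one in the kanamycin cassette, and with a pair inside the deleted gene. You want a junction product and no internal product, with the parent giving the reverse. Include a no-template control. Flanking primers alone can mislead because the cassette may be close in size to the gene it replaced, particularly for waaG.

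Grow two verified clones of each with kanamycin and freeze them in 15 to 20% glycerol. Then repeat the test from those stocks, spotting tenfold dilutions on LB with 0, 0.1 and 1% SDS, without kanamycin so that the parent is treated identically. Both mutants should be more sensitive than the parent. Allow about a week in all.

If a stab gives nothing, scoop some of its agar into plain LB, let it recover for a few hours and plate on kanamycin. The few resistant colonies from your glycerol stocks are also probably the real mutants, and are usable after the same purification and PCR. If resistant clones still carry the intact gene after two restreaks, send us the gel image and ask for replacements, as that would point to a problem with the original strains.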